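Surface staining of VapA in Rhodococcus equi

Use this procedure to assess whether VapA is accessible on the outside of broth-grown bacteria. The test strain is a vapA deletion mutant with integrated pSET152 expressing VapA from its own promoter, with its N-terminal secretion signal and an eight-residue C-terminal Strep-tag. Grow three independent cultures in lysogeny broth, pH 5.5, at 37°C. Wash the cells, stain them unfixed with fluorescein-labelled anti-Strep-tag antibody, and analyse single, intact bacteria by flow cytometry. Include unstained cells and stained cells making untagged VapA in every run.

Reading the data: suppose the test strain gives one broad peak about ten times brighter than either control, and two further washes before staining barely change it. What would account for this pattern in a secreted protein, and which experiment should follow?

A freely soluble secreted protein should disappear during washing. If each spin leaves roughly 5% of the liquid behind, two extra washes dilute it about 400-fold, whereas your signal barely moves. Losing less than about 10% over some 20 minutes of washing would imply a retention half-life of roughly two hours or more. An IgG is about 10 to 15 nm across and should not cross an intact mycolic acid envelope, so the retained tag is facing outward.

Could antibody depletion hide a loss? Your amounts aren't specified, but a typical 0.1 µg contains about 4 × 10¹¹ molecules, or 400,000 per cell for a million bacteria. A few square micrometres of surface can hold only tens of thousands of IgGs in a layer, so antibody should be in excess unless you stain ten million cells or more. Nonspecific sticking and autofluorescence are covered by your controls and account for only about a tenth of the signal. A broad peak is reasonable given variation in cell size and expression.

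The tag could also alter folding or targeting. To mislead you here, though, eight residues at the opposite end from the secretion signal would have to create a durable surface attachment that native VapA lacks. That is unlikely, particularly as native VapA is an established surface antigen.

I would read this as VapA being exported and then stably retained on the cell surface, with its C-terminus accessible. The anchor remains unidentified. Next, test whether it stays attached during export or is released and binds back: incubate the vapA deletion strain with filtered supernatant from the tagged culture at pH 5.5, then wash and stain, using untagged supernatant as the control. Blot the supernatant too, and supply purified tagged VapA if little is present. Acquired staining would show that soluble VapA can bind from outside, while no transfer despite ample protein would favour anchoring during export.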